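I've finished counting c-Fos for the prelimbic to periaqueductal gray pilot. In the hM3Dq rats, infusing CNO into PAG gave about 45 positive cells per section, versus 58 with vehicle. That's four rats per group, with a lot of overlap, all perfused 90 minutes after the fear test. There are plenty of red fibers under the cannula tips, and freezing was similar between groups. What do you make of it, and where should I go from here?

This pilot is inconclusive. A 22% drop with four overlapping rats per group could easily be noise, but I would not scale it up unchanged. Red fibers show that the receptor arrived, not that CNO increased release. My main concern is that hM3Dq is less dependable at terminals than at cell bodies and may even suppress transmission.

The readout could also hide an effect, because fear testing itself induces PAG c-Fos and prelimbic input may recruit local inhibition. Recount your sections blind, by PAG column and distance from the tip, keeping the rat as the unit. Check whether freezing was near floor or ceiling too.

Next, I would put retrograde Cre in PAG and Cre-dependent hM3Dq in prelimbic cortex, wait four weeks, and give 1 to 3 mg/kg CNO systemically in the home cage. Perfuse two hours later, with about six rats per group and mCherry controls also receiving CNO. Look first for c-Fos in labeled prelimbic neurons, then in PAG. If that works, move to behavior with ten to twelve per group and conditioning that gives intermediate freezing.

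That approach also recruits collaterals. If you need terminal manipulation, use ChR2 stimulation, or first coexpress an opsin with hM3Dq and test whether CNO raises or lowers light-evoked EPSCs in PAG slices.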